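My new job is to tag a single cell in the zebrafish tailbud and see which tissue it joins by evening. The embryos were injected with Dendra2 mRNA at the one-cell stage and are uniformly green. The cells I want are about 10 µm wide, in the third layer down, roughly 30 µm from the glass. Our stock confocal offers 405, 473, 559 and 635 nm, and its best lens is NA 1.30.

Violet light would also tag the layers it passes through, mixing several fates together. I'll use primed conversion instead, which that lens should confine to about 4–8 µm in depth without beam-separating optics. That means running 473 nm at 2–4 µW simultaneously with 635 nm, some 500 times stronger, and sweeping a 4–5 µm circle within the cell at top speed for seconds to a minute. Evidence in live tissue is slim, so I'll look at each stack from the side to verify that just one cell turned red.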